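How far can I trust a marker away from home? I've been reading about CD14, which cytometrists use to discard monocytes. That costs little in blood, but in human liver some real CD8 T cells carry it too, probably picked up from myeloid neighbours, and they get thrown out as well.

Infected mouse skin has a similar trap. Cells bearing the neutrophil marker Ly6G can display several macrophage markers, though they probably don't come from monocytes, and macrophages may get the credit for their work. Each new setting contains something that the original rule never had to exclude.

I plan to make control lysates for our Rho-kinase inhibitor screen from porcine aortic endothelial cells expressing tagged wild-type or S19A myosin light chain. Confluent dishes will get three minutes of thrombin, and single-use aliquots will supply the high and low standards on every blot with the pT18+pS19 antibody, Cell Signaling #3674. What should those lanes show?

I too am carrying a rule into new material, where it may catch more than intended. The antibody is my CD14, the mutant is my liver, and light chain phosphorylated only at T18 is the unexpected positive. A band there would raise my low standard and make partial inhibition look more complete.

The analogy can't tell me the pattern, but it is known: #3674 gives bands for wild type and S19A, and none for T18A or T18A/S19A. It probably relies mainly on pT18, and its apparent specificity in native lysates and immunofluorescence doesn't carry over to mutant blots. I'll make T18A/S19A the low standard. Before aliquoting, I'll blot all four constructs, with and without thrombin, using #3674, anti-pS19 and a total light chain antibody.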